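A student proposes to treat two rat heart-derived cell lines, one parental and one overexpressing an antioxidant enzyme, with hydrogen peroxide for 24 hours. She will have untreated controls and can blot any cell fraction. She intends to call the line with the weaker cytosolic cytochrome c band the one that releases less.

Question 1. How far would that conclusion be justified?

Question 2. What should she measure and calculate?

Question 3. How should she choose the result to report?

Answer 1. A quick verdict from those bands could name the wrong line as protected, since a weak band may mean that released protein did not stay in the cytosol. This happens in mouse N13 microglia after a day of soluble amyloid β: wild-type cells lose roughly a third more from their mitochondria than P2X7-low cells, yet show slightly less cytosolic protein. They probably export it in microvesicles, though leakage and debris from injury have not been excluded. Whether her heart cells show such a mismatch needs checking.

Answer 2. She should blot mitochondria and cytosol at equal cell equivalents from replicate treated and untreated dishes. A reasonable measure for each line is percentage mitochondrial loss, 100 × (1 − treated/untreated), normalised to a marker such as VDAC that she has confirmed peroxide leaves unchanged. It may include degradation or reduced synthesis.

Answer 3. She should compare the amount the cytosol gains with the amount the mitochondria lose. A shortfall reveals missed protein without explaining it. If the amounts agree in both lines, with scatter well under the difference of interest, the cytosolic result will do. If not, she should report mitochondrial loss.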